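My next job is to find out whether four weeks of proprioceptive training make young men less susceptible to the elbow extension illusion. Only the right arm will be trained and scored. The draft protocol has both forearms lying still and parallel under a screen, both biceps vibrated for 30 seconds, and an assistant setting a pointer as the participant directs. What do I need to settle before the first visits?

I must turn the left forearm outward, perpendicular to the right and at unchanged elevation, which removes most of its influence. With the hidden forearms parallel, left biceps vibration shrinks the right arm's illusion by about 2–3°, roughly a fifth, despite the pointer. My scores would then mix the trained arm's susceptibility with the other arm's contribution, and I couldn't say which had changed. I'll score the shift from an unvibrated judgement to one 30 seconds into vibration, and use the same turned-out position before and after training.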